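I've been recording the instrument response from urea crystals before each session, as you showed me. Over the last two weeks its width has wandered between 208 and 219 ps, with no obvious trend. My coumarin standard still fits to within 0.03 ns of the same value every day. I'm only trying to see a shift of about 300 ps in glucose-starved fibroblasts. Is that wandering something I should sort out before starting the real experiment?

No, go ahead with the experiment. An 11 ps spread is about 5% of your response width, which is ordinary variation and may be less than one time bin. Small differences in focus, count rate or the crystal you pick can account for it. The coumarin is the better test, and it is stable to a tenth of the shift you're after.

Keep recording the response each session and fit that day's data with it. Variation between cells and cultures will probably be your main uncertainty, so image starved and control dishes in the same session, alternating between them, and repeat on at least three independent cultures. Hold temperature, pH, confluence, laser power and fit settings constant, and match the media in everything but glucose. If you use serum, use dialysed serum for both groups, since the ordinary kind brings glucose with it.

I'd only investigate if the width began climbing steadily, a new shoulder appeared, or the coumarin moved outside its usual range.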